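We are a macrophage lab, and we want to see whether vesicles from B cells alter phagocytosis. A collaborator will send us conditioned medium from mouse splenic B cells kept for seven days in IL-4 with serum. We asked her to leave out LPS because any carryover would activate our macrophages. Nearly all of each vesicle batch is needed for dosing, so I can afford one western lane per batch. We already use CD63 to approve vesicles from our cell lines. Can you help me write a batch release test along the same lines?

Base the release test on CD9, and do not carry over the CD63 requirement. Leaving out LPS makes sense for your macrophages, but it also changes what you can detect in the vesicles. Splenic B cells given only IL-4 for a week yield vesicles that blot reliably for CD9 and unreliably for CD63 and CD81. A strong CD81 band comes with LPS, and a strong CD63 band with LPS plus IL-4. Your existing test could have you throwing away batch after batch of real vesicles, and swapping to CD81 would not fix it.

Ask your collaborator to remove the cells at 250 × g for 5 minutes before shipping, and to include some medium that never touched cells. That control matters because serum can produce a CD9 band. Take both through 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pellet the supernatants at 118,000 × g for 70 minutes.

Treat the first shipment as a pilot. Confirm that your antibody detects mouse CD9 in it, and load decreasing amounts if you hope to use less than 10 µg routinely.

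For each batch, prepare about 10 µg of protein in non-reducing SDS buffer and run it with the control pellet and a cell lysate. Inspect the loading with Ponceau, then slice the membrane at roughly 50 kDa. Look for CD9 at about 22–27 kDa on the lower piece. Look for calnexin, which flags cellular debris, at about 90 kDa on the upper piece.

Release the batch if CD9 stands clearly above the control and calnexin appears only in the lysate. When CD9 does not show, rule out a failed blot with a known positive before condemning the batch.

This guidance has only a small, qualitative evidence base, so do not describe the vesicles as free of CD63. The test also says nothing about biological activity. If your collaborator alters the culture schedule, pilot all three tetraspanins again.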